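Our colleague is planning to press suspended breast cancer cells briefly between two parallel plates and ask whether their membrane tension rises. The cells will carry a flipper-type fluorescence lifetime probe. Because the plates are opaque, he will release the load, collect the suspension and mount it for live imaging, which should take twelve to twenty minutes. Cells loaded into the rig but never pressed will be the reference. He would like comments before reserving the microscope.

Collecting cells and imaging them alive is the customary route, but here the handling can outlast the response. Suspended MCF-7 breast cancer cells, stained alive, read about a tenth longer than controls when fixed a minute after microfluidic compression. Another ten minutes before fixation erases the difference. He should expect a similarly short window with his plates and check it as follows.

1. Stain the living cells with 1 µM Flipper-TR for 40 minutes at 37 °C.

2. Divide some between 1× and 0.5× PBS. Image half of each alive, and fix the other half at the same time point. Continue only if the swollen cells have the longer lifetime in both preparations.

3. Rehearse unloading the rig until cells can reach fixative within about a minute of compression. This interval matters most, so have the tubes ready beside the plates.

4. Fix an unpressed aliquot, another at one minute, and a third ten minutes later to look for recovery. Include the osmotic pair as a positive control.

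5. Give every tube 4% paraformaldehyde for 15 minutes at room temperature, followed by two PBS rinses. Leaving out permeabilization and imaging soon are inexpensive precautions.

6. Settle the cells on poly-L-lysine and focus on the membrane at the equator. Fit a double-exponential decay and take the lifetime of the component that contributes most photons.

7. Divide each group's lifetime by that of the identically fixed, unpressed cells. Keep the result as a ratio. The osmotic pair gives the direction of the swelling response without an absolute tension scale, and a live-cell calibration should not be applied to fixed samples.

He should reserve a short session for the osmotic check first. If the fixed pair fails to follow the live pair, he needs a rig he can image through. If it follows, he should keep his plates and fix at the bench.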